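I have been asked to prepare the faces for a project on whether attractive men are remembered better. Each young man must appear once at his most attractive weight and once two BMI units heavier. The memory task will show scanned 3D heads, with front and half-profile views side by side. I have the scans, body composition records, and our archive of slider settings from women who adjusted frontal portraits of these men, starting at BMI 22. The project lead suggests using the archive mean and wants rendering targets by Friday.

Slider settings arise from someone judging a particular depiction, so the archive tells me what looked best in a frontal photograph. In two-view 3D, the preferred weight tends to be about one and a half BMI units higher, and the preference for slimming from 22 can vanish. If I borrow the archive mean, my supposedly less attractive version could lie nearer the optimum than my attractive one. That would undermine the whole memory comparison.

Having the same men does not protect me. Two-view 3D settings from other raters would be a better anchor, since changing raters or the faces behind the transform matters little. Failing that, my provisional target is the archive mean plus 1.4.

Before rendering, I need a pilot.

1. I will build fat and muscle transforms separately, because BMI mixes them and muscle keeps adding masculinity where fat adds little. For each, I rank faces controlling for age, height and the other component, then average about ten at each extreme.

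2. I will make fifteen steps across ±4 units, using new shape = original + (desired BMI change / prototype BMI gap) × (high prototype − low prototype).

3. The same women will adjust both formats in randomized blocks. Their average 3D-minus-photograph difference is my offset. Front-only 3D can be added if we need to separate viewpoint from rendering.

4. I will test each format against 22 before any pooling, and take my targets from the 3D settings.

5. Any comparison of instructions, such as short-term versus long-term partner, stays within format, with a check for an interaction.

6. If the 3D mean is near the midpoint, I will inspect individual trials and try a shifted range, because indifference gives that mean too.

I will label Friday's targets provisional. The 1.4 rests on a few young white male faces, its cause is unknown, and neither format is known to reflect real life better.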